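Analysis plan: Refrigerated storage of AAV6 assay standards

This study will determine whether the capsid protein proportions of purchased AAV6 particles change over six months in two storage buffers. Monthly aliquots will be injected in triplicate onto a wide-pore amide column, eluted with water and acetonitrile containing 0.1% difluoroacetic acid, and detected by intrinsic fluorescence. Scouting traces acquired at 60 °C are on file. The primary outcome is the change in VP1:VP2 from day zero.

Column temperature will be settled before sampling begins, with 25 °C as the starting choice. Hot amide-HILIC can blend AAV2's VP1 into VP2, lowering their apparent ratio by roughly half without spoiling repeatability. Because transfer to AAV6 is unproven, one aliquot will undergo shallow-gradient runs at 25, 45 and 60 °C. The setting giving the clearest VP1/VP2 separation with satisfactory recovery and carryover will be fixed for all time points. If none separates them, the ratio will require intact mass spectrometry, or the two proteins will be reported jointly.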